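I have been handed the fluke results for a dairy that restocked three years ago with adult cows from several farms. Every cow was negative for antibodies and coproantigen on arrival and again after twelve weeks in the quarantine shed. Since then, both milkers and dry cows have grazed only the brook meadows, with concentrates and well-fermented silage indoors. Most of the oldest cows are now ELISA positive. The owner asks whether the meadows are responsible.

What do I need before saying yes? I need to know whether these cows could have brought the infection with them. Untreated cattle infected as heifers can apparently stay seropositive for years, in sufficient numbers to make a harmless cow pasture look guilty. With that history, I would want antibody values by age, faecal tests, and some negative animals to follow.

But I already have the quarantine results. Antibodies appear within two to four weeks and coproantigen within six to eight, so even infection caught just before purchase should have shown by the second sampling. These cows started clean and have since seroconverted. Their dry periods were spent on the same ground, which leaves no other grazing to explain it.

I will therefore take the positives at face value and report transmission on the brook meadows at some point in the past three years. I will recommend restricting access to the wet margins, arranging treatment suitable for dairy cows with the farm's vet, and watching the bulk milk antibody trend.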